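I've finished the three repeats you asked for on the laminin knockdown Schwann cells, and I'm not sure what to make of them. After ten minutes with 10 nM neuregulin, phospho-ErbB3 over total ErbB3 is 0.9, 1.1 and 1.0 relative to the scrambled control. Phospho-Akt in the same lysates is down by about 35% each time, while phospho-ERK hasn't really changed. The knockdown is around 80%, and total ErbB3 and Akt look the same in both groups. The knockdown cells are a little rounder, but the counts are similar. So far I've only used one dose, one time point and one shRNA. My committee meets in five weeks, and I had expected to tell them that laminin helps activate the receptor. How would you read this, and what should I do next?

My reading is that net ErbB3 phosphorylation is unchanged under these conditions, and that laminin supports the Akt branch downstream of it or alongside it. The likeliest explanation is lost integrin and FAK input to PI3K, which fits the rounder cells and unchanged ERK. Three caveats remain. Neuregulin reaches only surface receptors, and losing a matrix protein can shift that pool without changing the total, so your flat ratio could hide fewer receptors each activated more strongly, or the reverse. Also, 10 nM neuregulin is probably saturating and could hide a change in receptor sensitivity, and a single shRNA could be acting off target.

Order a second shRNA or independent siRNAs today, since that's the slowest step. Meanwhile, plate both groups on poly-L-lysine with or without laminin, coated at about 10 µg/mL. If laminin restores spreading and phospho-Akt, that argues strongly against an off-target effect. Include fibronectin, because equal rescue would suggest a general need for adhesion. You can also probe your leftover lysates for phospho-FAK (Tyr397) this week.

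In weeks two and three, try 0, 0.1, 0.3, 1 and 10 nM at ten minutes, then 2, 10, 30 and 60 minutes at a submaximal dose. Surface ErbB3 may or may not have shifted, so surface-biotinylate parallel unstimulated dishes, capture with streptavidin, and blot for ErbB3 and its partner ErbB2, normalising to transferrin receptor. Since totals match, divide your ratio by relative surface ErbB3 in each repeat to estimate activation per surface receptor, and report all three values.

Less phospho-ErbB3 at low doses, at other times or per surface receptor would revive your receptor hypothesis, while matching curves and surface levels with lower Akt would put the effect downstream. The unstimulated samples will show whether Akt simply starts lower. Check that your antibody detects a PI3K docking site, such as Tyr1289, since other sites could miss a relevant change.

Use week four for the second knockdown. If it doesn't reproduce the drop and laminin doesn't rescue, treat the original result as probably off target. If time runs short, drop the time course.

For now, I'd tell the committee, "Laminin knockdown lowers Akt phosphorylation by about 35% in neuregulin-treated cells, with no detectable change in overall ErbB3 phosphorylation at the dose and time tested." That's a reproducible result with a clear next step.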